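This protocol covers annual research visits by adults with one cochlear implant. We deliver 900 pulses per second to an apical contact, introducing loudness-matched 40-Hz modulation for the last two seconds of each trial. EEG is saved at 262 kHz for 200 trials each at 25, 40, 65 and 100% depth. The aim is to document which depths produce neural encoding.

Phase-locked 40-Hz activity often persists at depths where the cortical change response has disappeared. The latter usually needs full modulation, so its growth curve gives inflated or undefined thresholds. Score the steady-state activity.

1. Select the mastoid opposite the implant, referenced to Cz, because same-side channels remain contaminated.
2. Interpolate linearly from −100 to +900 µs around each pulse onset. Do this before filtering, which smears artifact.
3. Add five-minute, full-depth runs at 34, 37, 40 and 43 Hz, because artifact alone can test significant. Calculate latency as the slope of unwrapped phase lag, in degrees per hertz, divided by 360. Proceed at 0.030–0.050 seconds, and mark near-zero cases unmeasurable.
4. Remove the 5% of modulated segments with the greatest peak-to-peak range to limit noise.
5. Test phase-locking with T² = N·mᵀS⁻¹m, using the mean m and covariance S of the real and imaginary 40-Hz coefficients from N segments. Compare (N−2)T²/[2(N−1)] with F(2, N−2), requiring p < 0.05.
6. Log the shallowest significant depth as an upper bound, since undetected encoding remains possible. Its relation to perception is untested and needs a behavioral check.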